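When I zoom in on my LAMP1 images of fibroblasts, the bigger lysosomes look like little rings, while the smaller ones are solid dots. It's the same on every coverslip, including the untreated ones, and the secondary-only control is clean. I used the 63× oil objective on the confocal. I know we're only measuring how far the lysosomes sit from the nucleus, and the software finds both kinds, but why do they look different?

Both are normal, and the difference comes from the microscope's resolution. LAMP1 sits in the lysosome's limiting membrane, so you are imaging a stained shell around a largely unstained interior.

A confocal with a 63× oil objective resolves roughly 200 to 250 nm across the image and 500 to 800 nm in depth, so the appearance depends on size:

- In larger lysosomes, from roughly half a micron across, an optical section through the middle separates the opposite walls, giving a ring.
- In smaller ones, light from the sides, top and bottom blurs together and fills in the centre, giving a dot.
- A large lysosome can also look solid when the focal plane catches only its top or bottom. If you focus through one, you can often watch it open into a ring and close again.

A mixture of sizes is expected in fibroblasts, particularly as LAMP1 also labels late endosomes and endolysosomes. Seeing rings, with a clean secondary-only control, is a good sign that your staining and imaging are working well.

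Since the software finds both kinds, you can carry on as you are. A ring's centroid marks its position just as well as a dot's does, so the distance from the nucleus means the same thing for both.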